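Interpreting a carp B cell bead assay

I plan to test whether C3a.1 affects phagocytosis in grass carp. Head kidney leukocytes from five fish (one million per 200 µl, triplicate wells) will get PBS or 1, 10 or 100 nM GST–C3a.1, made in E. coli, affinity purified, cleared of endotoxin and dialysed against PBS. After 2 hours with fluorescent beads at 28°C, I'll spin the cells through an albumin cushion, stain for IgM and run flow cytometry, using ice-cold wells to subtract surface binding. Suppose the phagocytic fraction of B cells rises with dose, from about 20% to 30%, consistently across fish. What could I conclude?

Your comparison with PBS tests the whole fusion protein, so it is worth sizing up the tag. At roughly 35 kDa, your doses are 0.035 to 3.5 µg/ml, about three quarters of it GST. Nanomolar concentrations suit a C3a receptor, whereas GST has no established ability to stimulate B cell phagocytosis at these levels. It could adsorb to beads, but any serum in the medium would outweigh it several hundredfold. Without serum, coating is possible, but it would still have to raise uptake by half, and GST is not a recognised opsonin. With endotoxin removed and surface binding subtracted, the tag is an unlikely explanation.

Ligand could also run short. Even 1 nM supplies roughly 100,000 molecules per cell, and the higher doses supply millions, so depletion might soften the lowest dose's effect but could not create a rise.

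You could conclude that GST–C3a.1 dose-dependently increases the phagocytic fraction of IgM-positive cells by about ten percentage points, or 1.5-fold, most likely through its C3a.1 portion. Equimolar GST alone would confirm that attribution. Because the cultures contain mixed leukocytes, the result does not show whether it acts directly on B cells or through C3aR.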